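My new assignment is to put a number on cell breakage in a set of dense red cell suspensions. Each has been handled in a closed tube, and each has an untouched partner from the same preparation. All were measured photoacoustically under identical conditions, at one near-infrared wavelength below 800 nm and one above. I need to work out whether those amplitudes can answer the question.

Breakage merely moves hemoglobin out of cells, so I am tempted to expect no change. Yet dense suspensions lose near-infrared signal roughly in proportion to the share of cells lysed, and I can use that.

I will unmix the fluence- and gain-corrected amplitudes into deoxyhemoglobin and oxyhemoglobin, add them to get T, and calculate lysis as 1 − T/T0. The untouched partner supplies T0, without which lysis would resemble a low starting hematocrit. Since the evidence is slim, I will check and correct the estimates using blood mixed with 0–30% of its own lysate.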